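Why would breaking half of a drug leave it working? I have been reading about compounds that enlist two enzymes to destroy a protein. A version unable to enlist one can match the original, probably because more of it builds up in cells and acts through the other.

A second reading concerned fly neurons carrying the channel NaChBac. After several days they scarcely spike, but their axonal calcium responses can look normal, probably through slow voltage changes and locally increased influx. In both, a real loss vanishes behind another way of producing the signal.

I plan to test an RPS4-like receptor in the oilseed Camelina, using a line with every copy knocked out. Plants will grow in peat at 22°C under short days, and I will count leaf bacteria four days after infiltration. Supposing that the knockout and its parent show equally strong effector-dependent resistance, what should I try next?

I too would be judging a missing part by a downstream signal that other parts might keep up. My receptor matches the lost enzyme or spikes, and another immune receptor could be maintaining resistance. I might wrongly decide that mine never matters.

The drug problem calls for cells lacking each enzyme, but I don't know which backup to delete. Arabidopsis offers a cheaper lead. Columbia without RPS4 can resist bacteria carrying AvrRps4 at 22°C and be fully susceptible at 24°C, partly because SNC1 covers for it when cooler. Findings vary among labs, and SNC1 is specific to that accession, so Camelina needs its own check.

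I will grow and infect both genotypes at 22°C and 24°C, with matched humidity and light, using effector-carrying and empty-vector bacteria. If warmth removes a backup, only the knockout should lose protection. If nothing changes, I will report the temperatures tested and turn to double mutants.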